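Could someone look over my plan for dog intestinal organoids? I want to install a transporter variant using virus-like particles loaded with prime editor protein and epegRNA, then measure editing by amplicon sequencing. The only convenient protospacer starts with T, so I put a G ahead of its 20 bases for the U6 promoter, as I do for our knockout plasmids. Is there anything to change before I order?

Best answer: Yes, take that G off. Order the native 20-mer, T and all, and ideally a second 20-mer in which G replaces the T. Make sure your cloning overhang doesn't put the extra base back.

Your knockout plasmids keep producing guide and enzyme, which can hide a modest handicap. With particles, the cells get only what was packed, and the epegRNA is often already in short supply. An extra base at the 5′ end seems to make loading worse. At a sensitive site you could be left with only a third to a fifth of the editing you would otherwise get.

That has been examined at only a few targets, so keep your current design as a comparator. Prepare and concentrate all three side by side, match particle doses, and run a titration with replicates. Sequence around day three and score reads with the correct edit and no indel as a fraction of all aligned reads. Pick the winner from the rising part of the curves. Either 20-mer could come out ahead.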